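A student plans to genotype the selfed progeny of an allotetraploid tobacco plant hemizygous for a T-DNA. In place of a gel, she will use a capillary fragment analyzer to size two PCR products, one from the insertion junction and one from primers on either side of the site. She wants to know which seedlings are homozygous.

**Do two peaks establish hemizygosity?**
No. With both target copies interrupted, flanking primers can amplify a same-sized related locus, probably a homeolog. This happens at one Camelina insertion site, so check tobacco too.

**What should she do if homozygotes seem missing?**
Sequence each carrier's own flanking product and align it with the genomic part of its junction read. A sibling's correct read cannot substitute.

**How should she act on the reads?**
If they are off target, redesign the primers. If twelve or more carriers all match, leaving no homozygotes, suspect an abnormal insertion and try another.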